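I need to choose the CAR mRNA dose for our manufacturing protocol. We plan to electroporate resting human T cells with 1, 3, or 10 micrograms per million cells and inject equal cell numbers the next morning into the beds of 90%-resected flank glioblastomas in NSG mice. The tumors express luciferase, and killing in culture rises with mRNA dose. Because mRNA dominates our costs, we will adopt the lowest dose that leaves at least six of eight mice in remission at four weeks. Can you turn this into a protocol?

Your rule could approve the cheapest dose even if it contributes nothing. Unexpanded T cells with no CAR can eradicate about four-fifths or more of such remnants when delivered locally, so zero micrograms might also pass.

Choose the dose from tumor burden on days 2–8, ahead of most CAR-independent regression.

First, consider a five-day expansion if your process permits, as it lowers background cures. Then pilot each donor for CAR duration and the start of mock regression. The supporting evidence is limited, and the window needs confirming for one injection of resting cells. Fix it before proceeding.

Add saline and same-donor mock and irrelevant-CAR groups. Randomize mice meeting a postoperative signal cutoff, image every two days, and calculate each animal's change in log bioluminescence. Use about 16(σ/Δ)² + 1 mice per group, where σ is that change's standard deviation and Δ is the loss of effect you would care about.

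Adopt the lowest dose that beats both cell controls and whose confidence interval excludes a loss of Δ against the top dose. Report remission secondarily.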